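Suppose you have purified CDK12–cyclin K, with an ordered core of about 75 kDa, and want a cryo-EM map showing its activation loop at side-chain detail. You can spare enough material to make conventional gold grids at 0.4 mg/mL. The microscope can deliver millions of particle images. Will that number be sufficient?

Numbers help only where Fourier space is sampled. Small CDK complexes may all settle on one face, sampling a single plane. Tilting by θ, with random in-plane rotation, leaves missing cones of half-angle 90° − θ. Coverage is thus cos(90° − θ) = sin θ, just half at 30°.

Hence you should reorient the particles. Before plunging, add 200 µM of the lysine-rich, cyclin B1-like 21-residue additive peptide. Since it is little tested, compare 3D refinements against plain grids, using at least 500 movies apiece. Commit to collection only when views spread widely and smearing is absent.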